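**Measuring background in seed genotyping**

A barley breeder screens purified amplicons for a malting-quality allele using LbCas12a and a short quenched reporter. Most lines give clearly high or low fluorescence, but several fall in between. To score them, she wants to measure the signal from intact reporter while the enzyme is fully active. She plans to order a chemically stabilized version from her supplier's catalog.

A catalog's promise of nuclease resistance does not guarantee survival here. Once activated, LbCas12a digests reporters bearing phosphorothioate or 2′-O-methyl throughout, and their growing fluorescence exaggerates background. The appropriate choice is locked nucleic acid (LNA) at each nucleotide. Incomplete substitution retards cleavage or confines it to certain positions without abolishing it. Because findings differ among laboratories, validate the reporter by incubating it with and without target for longer than the screen. Accept it if the signals match, a DNA reporter responds strongly, and denaturing electrophoresis reveals no fragments.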